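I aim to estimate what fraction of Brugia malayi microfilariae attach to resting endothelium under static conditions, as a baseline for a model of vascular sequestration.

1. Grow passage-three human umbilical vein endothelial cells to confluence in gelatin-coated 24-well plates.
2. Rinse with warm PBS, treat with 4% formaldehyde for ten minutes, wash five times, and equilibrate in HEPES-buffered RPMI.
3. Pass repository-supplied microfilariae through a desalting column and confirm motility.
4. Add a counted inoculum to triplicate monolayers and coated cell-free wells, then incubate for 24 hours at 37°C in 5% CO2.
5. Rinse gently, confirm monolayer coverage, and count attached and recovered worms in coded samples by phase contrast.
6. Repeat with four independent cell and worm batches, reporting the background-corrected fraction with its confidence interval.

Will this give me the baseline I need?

Picture the surface the worms will meet after step two. It looks like a confluent endothelium, but formaldehyde has killed the cells and crosslinked their proteins. Fixed monolayers can work in adhesion assays where a cell, such as a malaria-infected erythrocyte, binds an existing receptor known to survive fixation. We have no such assurance for microfilariae.

A microfilaria is a vigorously moving, sheathed animal roughly 200 micrometers long. Holding it for hours may require receptors to cluster, membrane to conform around it, or the endothelium to secrete bridging material. Fixed cells can do none of this, and even their passive binding sites may be altered. We could therefore measure almost no attachment where living cells would support plenty, or measure stickiness created by fixation. Subtracting the gelatin wells corrects neither error, and four batches would simply reproduce it.

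Other worries are weaker. Residual formaldehyde could harm the worms, but five washes and equilibration should remove most of it. The column and motility check address transport medium and damaged parasites. Rinsing could strip cells or lose worms, but we confirm coverage and count both attached and recovered animals. The absence of flow is acceptable because we explicitly want a static baseline, and umbilical vein cells are a reasonable starting model provided we name them in the claim.

There is one consequence of using living cells that we need to follow through. Plain buffered RPMI is adequate for a fixed layer, but these cells are likely to become stressed and detach over 24 hours without serum and growth supplements. They would then no longer represent resting endothelium.

As written, I think this carries a substantial risk of giving the wrong baseline. I am fairly sure of that, though unsure of the size or direction of the error. I would omit fixation and use living monolayers, and I would run the incubation in an endothelial maintenance medium that preserves worm motility, including in the cell-free wells.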